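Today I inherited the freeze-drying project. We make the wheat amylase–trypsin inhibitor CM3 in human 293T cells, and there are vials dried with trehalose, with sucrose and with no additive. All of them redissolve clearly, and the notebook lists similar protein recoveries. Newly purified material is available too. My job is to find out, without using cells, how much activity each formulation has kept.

What does this protein inhibit before anyone dries it? I cannot go by the name. Recombinant ATIs may have neither amylase nor trypsin inhibitory activity, and that applies to human-cell CM3 as well as Pichia-derived CM1, CM3 and 0.19. I could end up dividing zero by zero. For our host, the best lead is α-glucosidase. It is not well replicated, so I need a pilot showing a dose response with undried CM3, with acarbose as the positive control and a mock purification as the negative.

The sugars worry me too, because they can interfere with glucosidases. I will exchange every sample into 100 mM phosphate, pH 6.8, and remeasure protein.

Each well gets 50 µL of diluted CM3 and 50 µL of yeast α-glucosidase at roughly 0.1 U/mL. After 15 minutes at 37 °C, I will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow A405 for 20 minutes. Blank-corrected slopes relative to buffer will give the inhibition curves, and each formulation scores 100 × IC50(undried) / IC50(dried). A flat pilot means trying another α-glucosidase source first.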